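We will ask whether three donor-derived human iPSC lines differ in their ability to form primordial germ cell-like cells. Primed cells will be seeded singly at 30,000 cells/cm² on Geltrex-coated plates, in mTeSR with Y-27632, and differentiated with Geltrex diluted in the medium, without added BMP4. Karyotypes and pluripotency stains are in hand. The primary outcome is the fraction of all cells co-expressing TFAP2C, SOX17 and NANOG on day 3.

Wells will enter the analysis only if overlaid about 2 hours after seeding, with both times logged. That first overlay will contain 4% Geltrex and 10 µM Y-27632. The inhibitor will be withdrawn 24 hours after seeding, and the overlay renewed daily. We fix this interval because it decides fate. An early overlay yields germ cell-like cells alongside amnion-like cells, whereas waiting until the next day yields epiblast-like or amniotic cysts without them. A late overlay could therefore make a competent donor line appear defective, so any such plate will be repeated.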